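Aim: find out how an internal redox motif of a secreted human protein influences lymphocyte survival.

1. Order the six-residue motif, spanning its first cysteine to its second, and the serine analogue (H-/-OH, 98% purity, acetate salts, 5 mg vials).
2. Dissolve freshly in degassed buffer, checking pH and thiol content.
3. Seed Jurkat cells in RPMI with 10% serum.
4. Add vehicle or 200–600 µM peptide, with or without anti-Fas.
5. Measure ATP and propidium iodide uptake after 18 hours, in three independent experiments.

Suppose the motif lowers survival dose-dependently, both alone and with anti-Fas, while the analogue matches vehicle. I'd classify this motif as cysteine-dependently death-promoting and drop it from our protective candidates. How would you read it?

I first want to know whether the loss of survival is real. ATP alone could reflect slower growth, but propidium iodide uptake would support death. Acetate salts avoid trifluoroacetate toxicity, the pH is checked, and the inactive analogue argues against a simple effect of peptide load.

Does this peptide represent the motif, though? Testing an excised sequence works best when the new ends leave the important residues chemically unchanged. Here both cysteines sit at the cuts. Within the protein, the first cysteine's nitrogen belongs to an amide bond. In the ordered peptide it is a free amine beside the thiol, much as in free cysteine. That arrangement makes the thiol ionise more readily, binds copper and iron, and traps aldehydes. The synthesis has therefore created a reactive group that the internal motif lacks.

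This matters at 200–600 µM peptide, which supplies 0.4–1.2 mM thiol. Metal-catalysed oxidation could generate hydrogen peroxide, and standard RPMI has no pyruvate to scavenge it. Serum offers some protection, but Jurkat cells could still die dose-dependently, with or without anti-Fas. Degassing and checking thiols establish the quality of the stock, without controlling what happens over 18 hours in aerated medium.

The serine analogue cannot settle this, because it removes the native redox chemistry and the artificial reactivity together. I would expect it to match vehicle under either explanation.

I would read the result as cysteine-dependent toxicity of this free-ended hexapeptide and keep the motif on the candidate list for now. Before classifying it, I would repeat the comparison with N-acetylated, C-amidated versions alongside the original, and run them with and without catalase. Loss of killing after capping would implicate the artificial ends, while catalase rescue would implicate peroxide in the medium. I am fairly confident the present design risks a false rejection, though less sure that peroxide would be the cause.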